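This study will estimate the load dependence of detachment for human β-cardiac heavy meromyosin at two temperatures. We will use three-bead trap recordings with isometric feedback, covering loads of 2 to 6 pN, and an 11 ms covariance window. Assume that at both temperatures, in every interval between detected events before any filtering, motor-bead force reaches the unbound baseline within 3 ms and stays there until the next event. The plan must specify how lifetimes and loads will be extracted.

**Rationale.** In this kind of recording, covariance can rise for a few milliseconds during an apparent attachment and be counted as a detachment. If myosin remains bound, the lifetime is cut short and the baseline is read under load. The warning sign is a short gap through which motor-bead force holds when it would have relaxed after a real release.

Here force settles at baseline in every interval, including the shortest. The loads are far enough from zero for that fall to be meaningful, and the intervals come from the unfiltered list. With covariance at the unbound level and force at baseline, these are real detachments. Closely spaced events are therefore separate bindings, and joining them would inflate lifetimes.

**Procedure.**

1. We will calculate the covariance of the two bead signals over the 11 ms sliding window.
2. For each molecule and temperature, we will fit two Gaussians to the covariance values from a 30 s recording to locate the bound and unbound levels.
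3. We will accept events that travel from the unbound level to the bound level and back. Each start and end will be timed at the threshold that best separates the two distributions.
4. We will exclude events shorter than 22 ms, which is twice the window.
5. We will average motor-bead force from 2 ms after attachment until 2 ms before detachment. From this we will subtract the baseline 4 ms after detachment, a valid time point because relaxation is complete by 3 ms.
6. We will fit detachment rate against load separately at each temperature, allowing for the 22 ms minimum duration, and report the parameters with their uncertainties and event counts.

**Decision.** Each detected ending will stand as a detachment, and the temperatures will be compared using ordinary single-pass detection.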